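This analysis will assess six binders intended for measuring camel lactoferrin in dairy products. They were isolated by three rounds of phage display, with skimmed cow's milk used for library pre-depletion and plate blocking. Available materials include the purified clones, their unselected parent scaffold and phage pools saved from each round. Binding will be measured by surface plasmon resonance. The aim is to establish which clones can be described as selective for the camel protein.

Purified bovine lactoferrin will be the first control tested against every clone. It is a close relative of the target and occurs in the milk used for blocking. Pre-depletion will not be accepted as grounds for omitting it, because clones can survive that step and still bind a blocker homologue as tightly as the target. A panel of unrelated proteins could pass such clones.

The supporting work will proceed as follows.

1. The proteins in cow's milk will be listed and compared with the target by fold as well as sequence. Further relatives, such as transferrin, will join the panel.

2. Each saved pool will be compared on target-coated and milk-only wells by phage ELISA. High background will raise suspicion of cross-reactive clones, but low background will not replace testing with purified protein.

3. Each clone will be titrated against the target and its homologues in twofold steps from about 0.08 to 10 µM, extending downward if responses saturate. The iron loading of the preparations will be recorded.

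4. Bovine serum albumin will serve as an unrelated control at the top concentration. Any spare channel will carry cytochrome c, which is positively charged like lactoferrin.

5. The parent scaffold will be run against the entire panel to establish whether binding was acquired.

6. Selectivity will be reported for each clone as Kd(homologue)/Kd(target), with identical orientation and fitting model. A ratio near one will be read as no discrimination. Any Kd above the tested range will be labelled approximate, and affinities of oligomeric binders on dense surfaces will be labelled apparent.

Homologue binding with negative unrelated and scaffold controls will suggest a shared epitope. Binding to unrelated proteins will suggest stickiness. The frequency of depletion failure is not established, so no outcome is assumed. If selectivity is inadequate, selection will be repeated with a different blocker and counter-selection on purified bovine lactoferrin, followed by the same measurements.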